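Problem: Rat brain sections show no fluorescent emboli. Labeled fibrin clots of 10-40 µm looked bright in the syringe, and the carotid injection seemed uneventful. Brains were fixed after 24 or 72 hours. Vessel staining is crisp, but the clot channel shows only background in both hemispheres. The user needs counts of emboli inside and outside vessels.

Logging these animals as surgical failures and raising the dose could misdiagnose normal clearance. Although such clots linger for days in mice, rats may retain none that are detectable, in vessels or tissue, after one day. Injections also fail fairly often, and these sections cannot separate the two explanations.

1. Sample earlier. Try collection immediately and after 1, 3, 6 and 24 hours. These times are unvalidated and rat data are scarce, so test your own preparation.

2. Add a low, known dose of differently colored polystyrene microspheres. Exclude animals with few or none.

3. Inspect the immediate group. If it has spheres but no clots, check the preparation and label. If it has both, later brains containing only spheres support clearance by an undetermined route.

4. Calculate clots per sphere in the same sections, and divide by the immediate value. Allowing for inflation by fragments, schedule location scoring while enough clots remain.

5. Use spheres for extravasation endpoints lasting days.

For the existing brains, record the volume searched and give no percentages.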